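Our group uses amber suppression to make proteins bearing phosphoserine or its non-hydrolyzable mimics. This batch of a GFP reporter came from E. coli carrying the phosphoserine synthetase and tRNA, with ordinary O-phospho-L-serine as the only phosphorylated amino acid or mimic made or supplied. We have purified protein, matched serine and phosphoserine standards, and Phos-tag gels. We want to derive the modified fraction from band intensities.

Start from the residues that can occupy the site. Suppression installs phosphoserine, cellular phosphatases can convert it to serine, and near-cognate readthrough can add other unphosphorylated protein. Phos-tag binds phosphate and slows the molecules that carry it, producing an upper and a lower population.

Run length follows from which populations must be separated. When the CH2 phosphonate analog is present, it can run far above both standards and become diffuse during a long run, which calls for stopping early. These cells had only ordinary phosphoserine, so there is no analog band to protect. Stopping early could merge the very forms being measured.

Use the usual conditions, therefore, and run until the serine and phosphoserine standards are clearly resolved. Within the linear detection range, each background-subtracted intensity is the same constant, k, times the amount of protein. For phosphorylated amount P and unphosphorylated amount N, upper = kP and lower = kN. The constant cancels, giving P / (P + N) = upper / (upper + lower), with the upper band identified by the phosphoserine standard.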